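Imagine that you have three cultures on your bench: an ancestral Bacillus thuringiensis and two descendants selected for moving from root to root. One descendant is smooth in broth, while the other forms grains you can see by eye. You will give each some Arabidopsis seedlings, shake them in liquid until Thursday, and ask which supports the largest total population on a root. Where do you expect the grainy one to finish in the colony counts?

Most people would pick up the seedling, wash it, grind it and plate it. Do that, and the grainy descendant will probably finish lower than its total population deserves. It may still beat the ancestor, because ordinary counts can detect that improvement. But its biofilm can be several times thicker than the root in places, and most of that can fall away on the trip to the tube, leaving only microcolonies.

So photograph the root before you lift it, rinse gently in fresh medium, and photograph it again. Treat the smooth strain identically. Now, keep the rinse, and add any clumps that dropped on the way. Disperse root and rinse, check under the microscope that clumps and chains are gone, and plate both. Plate the culture liquid as well. Its concentration times the volume carried over gives the free cells to subtract from your rinse count.

Did the grainy strain lose a much larger share, and does restoring it change the order? Then handling biased your comparison, and your first move is to rank on root plus corrected rinse.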